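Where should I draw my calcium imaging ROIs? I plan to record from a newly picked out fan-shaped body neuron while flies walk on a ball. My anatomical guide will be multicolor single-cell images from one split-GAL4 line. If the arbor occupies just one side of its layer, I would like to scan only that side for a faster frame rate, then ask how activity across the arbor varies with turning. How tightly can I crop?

Best answer: Cells imaged from one line all share whatever that line does to their appearance. There is a split-GAL4 line in which fan-shaped body arbors cover only part of a layer, reportedly including types that are not shortened in other lines. A tight crop based on such images could exclude real branches, and your recordings would never reveal the omission.

Before cropping, see whether your line also labels types known to cross the whole layer. Divide their single-cell arbor width by layer width, and compare with an unrelated line, keeping the reporter the same and using several brains apiece. Short values in your line make your target's width suspect. Normal values are reassuring about the line, though they don't settle your cell's shape.

For that, find the cell in another driver, ideally with the same reporter and neither of your hemidrivers. An electron microscopy reconstruction is the fallback. Narrow the scan if the same boundary turns up there.

Meanwhile, scan the full layer, analyze both partial and full-width ROIs, and keep the turning results that survive both.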